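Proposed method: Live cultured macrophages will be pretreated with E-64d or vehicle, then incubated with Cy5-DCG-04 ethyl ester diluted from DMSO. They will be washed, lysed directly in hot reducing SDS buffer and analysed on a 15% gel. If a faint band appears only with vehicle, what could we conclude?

Comments: A weak signal from a masked reagent raises the question of whether the mask comes off. Detergent extracts may cleave this ester poorly, and most bands can then be nonspecific, probably for want of a carboxylate that positions the probe. Prior hydrolysis in base helps there.

That remedy is meant for extracts, and your E-64d control will identify any background that arises in cells. Here the cells are alive, so the ester aids entry and their esterases remove it. Hot SDS then ends labelling at lysis. The band would indicate an active, E-64d-sensitive cysteine protease, although not its identity. Proceed as proposed.

1. Pretreat matched wells with inhibitor or vehicle.
2. Add the ester directly from stock, since it is the preferred form for intact cells.
3. Wash, lyse, and load equal amounts.
4. Report the competed band as protease activity labelled in living cells.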